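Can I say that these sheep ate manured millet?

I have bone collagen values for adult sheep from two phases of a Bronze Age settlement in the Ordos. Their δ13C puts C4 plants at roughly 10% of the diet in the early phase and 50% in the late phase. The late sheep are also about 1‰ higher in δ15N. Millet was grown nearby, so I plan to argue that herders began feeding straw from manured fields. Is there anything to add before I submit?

Best answer: First work out what wild grazing would do. In semi-arid northern China, wild C4 herbs can average about 2.3‰ higher in δ15N than the C3 herbs beside them. Sheep that eat more of them rise in both isotopes without any manure.

The expected rise is D × (f2 − f1), where D is the wild C4 minus C3 difference in δ15N, and f1 and f2 are the early and late C4 fractions. For you, that is 2.3 × 0.4, or about 0.9‰. Subtracting it leaves only 0.1‰.

Repeat with D from 1 to 5‰, since species differ, and include the errors on your diets and phase means. If the remainder is indistinguishable from zero, write that wild forage is sufficient, although millet fodder remains possible.

Evidence for the offset is thin and mixed, so try zero and negative values too. Check it by comparing C3 and C4 plants within unmanured sites nearby, and see whether charred millet from your settlement is actually enriched.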